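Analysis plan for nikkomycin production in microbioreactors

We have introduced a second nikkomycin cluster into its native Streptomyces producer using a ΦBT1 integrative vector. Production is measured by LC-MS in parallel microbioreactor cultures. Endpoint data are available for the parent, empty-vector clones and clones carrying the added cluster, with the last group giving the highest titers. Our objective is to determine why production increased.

A cluster added at ΦBT1 changes both copy number and chromosomal context, so comparison with the empty vector cannot isolate dosage. We will therefore also culture independent, verified clones lacking the native cluster and carrying one copy at ΦBT1.

Using mean titers, we will estimate relocation as relocated minus empty-vector, and the native copy's contribution as two-copy minus relocated, each with a confidence interval. Relocation could explain all, some or none of the gain. Because existing evidence is slight and differs between laboratories, we will credit dosage only if two copies outperform the relocated copy in this background.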